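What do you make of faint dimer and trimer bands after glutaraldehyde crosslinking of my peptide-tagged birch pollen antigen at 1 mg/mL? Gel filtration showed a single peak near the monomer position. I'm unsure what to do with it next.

Most likely your antigen is mainly monomeric, and the faint bands come from molecules being crosslinked during chance encounters. Glutaraldehyde commonly does this at 1 mg/mL, especially if the ladder fades from dimer to trimer. Weak, real association is also possible, since gel filtration dilutes the sample and lets short-lived complexes fall apart. That deserves more weight if your peptide is hydrophobic or designed to assemble.

One comparison should sort it out. Crosslink the tagged antigen, the untagged antigen and a known monomer of similar size at 1, 0.3 and 0.1 mg/mL. Try 0.01 to 0.05% fresh glutaraldehyde for 5 minutes at room temperature in phosphate or HEPES, then quench with 100 mM Tris. Load the same mass in every lane so that dilution alone doesn't hide the bands. Include untreated samples with and without reducing agent to reveal any existing disulfide-linked species.

If all three give similar faint ladders that vanish on dilution, it is background crosslinking. If both antigens give more than the control, the antigen itself may associate, and Bet v 1, if that is yours, can form dimers. If only the tagged version gives stronger bands that survive dilution, the peptide is probably bringing molecules together. Check whether it adds lysines, though, because those increase crosslinking without any change in association.

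Should the tag look responsible, or the gel remain ambiguous, run SEC-MALS on uncrosslinked protein loaded at about 1, 3 and 10 mg/mL, as solubility allows. A mass that rises with concentration indicates reversible association. Sedimentation velocity is the best fallback because it largely avoids the dilution of a column.

If you just need soluble antigen for routine assays, pool the main peak and carry on. The controls matter more before immunization or basophil activation, where a little multimer can affect the response. If you need a stable trimer, these results suggest you don't have one, and I would try a longer linker or a stronger trimerization domain. But if the tag is a short self-assembling peptide meant to improve immunogenicity, keep the construct and its monomer peak. Such a fusion can look monomeric even by DLS and SEC-MALS yet raise a stronger antibody response, possibly through weak assembly in tissue. That may not hold for yours, so compare it with untagged antigen by immunization at matched dose and adjuvant.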